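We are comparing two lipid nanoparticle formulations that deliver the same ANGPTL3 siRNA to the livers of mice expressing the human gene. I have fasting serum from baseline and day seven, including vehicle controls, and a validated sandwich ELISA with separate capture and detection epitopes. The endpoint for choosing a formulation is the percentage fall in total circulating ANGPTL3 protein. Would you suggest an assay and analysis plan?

Your existing ELISA suits this job. Counting monomers together with trimers causes trouble when the aim is to estimate how much ANGPTL3 can inhibit endothelial lipase, because that requires trimers. Your endpoint is total protein, so both forms belong in the measurement.

Assay each animal's paired samples in duplicate on one plate, balancing groups across plates. Calculate knockdown as 100 × (1 − day seven/baseline). Compare the formulations with each other and with vehicle, giving confidence intervals, and describe the outcome as a reduction in total ANGPTL3.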